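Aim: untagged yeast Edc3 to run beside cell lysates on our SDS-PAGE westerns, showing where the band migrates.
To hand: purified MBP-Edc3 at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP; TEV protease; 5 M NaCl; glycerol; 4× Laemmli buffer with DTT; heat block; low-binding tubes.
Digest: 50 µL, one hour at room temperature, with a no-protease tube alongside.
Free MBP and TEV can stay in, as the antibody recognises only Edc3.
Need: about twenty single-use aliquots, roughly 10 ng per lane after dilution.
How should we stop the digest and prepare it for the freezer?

Once MBP comes off, Edc3 may become less soluble. It self-associates and can form condensates, so the digest could turn cloudy or leave protein on the tube wall. That would matter if you needed native protein, and it would be the reason to reach for the salt or glycerol. Here, though, the standard only has to behave like Edc3 in a lysate boiled in SDS. Adding sample buffer directly to the digest tube should dissolve any condensed material, while SDS and heat also stop TEV. Extra salt would give you nothing useful, and Laemmli buffer already contains glycerol.

Could the standard migrate differently from the cellular protein? TEV usually leaves a residue or a short linker, which should hardly register on a protein of about 61 kDa. Modifications in yeast or a heavily loaded lysate lane could produce a slight offset, but no way of stopping the digest would change that, and the standard would still locate the band. Free MBP and TEV are invisible to your antibody. Any uncut fusion will run roughly 40 kDa higher, where your no-protease tube identifies it, so cleavage need not be complete.

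You have far more material than you need. At 10 µM, the Edc3 portion is about 0.6 mg/mL, or 30 µg in the digest, against 200 ng for twenty lanes. Loss to plastic is a concern at high dilution in plain buffer, but SDS and low-binding tubes should keep it small, and an approximate load is enough for a position marker.

So, after the hour, add 17 µL of 4× Laemmli buffer with DTT straight to the 50 µL digest, mix, and heat at 95 °C for five minutes. Dilute 2 µL of that into 900 µL of 1× Laemmli buffer, giving about 1 ng/µL, and treat the no-protease tube the same way. Freeze twenty 12 µL aliquots and the remaining concentrate, at −80 °C if available or otherwise at −20 °C. Warm each aliquot to redissolve the SDS and load 10 µL.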